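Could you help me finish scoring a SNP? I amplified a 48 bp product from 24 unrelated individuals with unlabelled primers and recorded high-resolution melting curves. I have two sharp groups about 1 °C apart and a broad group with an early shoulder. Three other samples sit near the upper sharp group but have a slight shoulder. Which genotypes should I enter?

Withhold those three calls and repeat them. If the shoulder persists, use outside primers to sequence about 500 bp around the SNP in one of them, a normal heterozygote and a homozygote. Compare both primer sites with your primers, and replace the assay if either varies.

A mismatch, even under a primer's 5' end, can delay one chromosome's amplification, pulling a heterozygote's curve toward the perfectly matched allele's homozygote. Choosing the nearest group could therefore miscall it. Evidence for the 5' effect is limited, so let sequencing settle these genotypes.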